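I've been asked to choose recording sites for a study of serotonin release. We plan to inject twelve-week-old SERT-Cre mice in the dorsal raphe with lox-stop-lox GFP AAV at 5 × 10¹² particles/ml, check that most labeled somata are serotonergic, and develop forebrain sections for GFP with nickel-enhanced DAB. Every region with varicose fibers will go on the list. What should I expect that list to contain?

The usual worry would be missing faint axons, but nickel enhancement is well suited to revealing them. What interests me more is that we put a suppressed construct into many cells and treat their output as nil. Suppression often leaves a remainder, and a sensitive method will find it. I'm reminded of the E. coli polymerase mutant traditionally taken to be blind to the stress signal ppGpp at one site. It may still bind a little, which would explain why it makes that site look unimportant.

Here the thing taken on trust is the stop cassette, and the dorsal raphe has about two non-serotonergic neurons for each serotonergic one. Any that make some GFP could give me perfectly convincing black fibers. So I expect mostly real targets with somewhat overstated innervation, and possibly a sparse false one that would waste recording time. I don't know how often that happens.

What is known is that Cre-dependent AAVs leak, even FLEX versions, and that some 1–10% of labeled ascending axons can be non-serotonergic when the somata look fine. I'll keep an adjacent series and triple-label it for GFP, serotonin transporter and serotonin. Each candidate gets stacks at 63×/1.4 with a one Airy unit pinhole. A site makes my list only when transporter or serotonin signal stays with its green axons from plane to plane.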